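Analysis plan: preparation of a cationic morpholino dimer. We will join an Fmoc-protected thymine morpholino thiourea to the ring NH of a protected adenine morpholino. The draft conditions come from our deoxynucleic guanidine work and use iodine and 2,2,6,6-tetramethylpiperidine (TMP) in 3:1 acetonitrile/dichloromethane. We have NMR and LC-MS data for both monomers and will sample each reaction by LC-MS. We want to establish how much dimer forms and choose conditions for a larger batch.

Thiourea loss reports activation to a carbodiimide, whichever nucleophile then captures it. Despite its bulk, TMP competes with a morpholino NH, and its adducts become the major side products. Reducing TMP leaves that competitor present, so we will replace it with N-ethylmorpholine (NEM). This tertiary amine forms no stable guanidine adduct, and a large excess raises the yield without removing Fmoc.

We will dissolve the amine (0.11 mmol) in dry dichloromethane (3 mL), since the thymine thiourea does not dissolve in the mixed solvent. We will add iodine (0.12 mmol), NEM and finally thiourea (0.10 mmol). These amounts are starting points. Parallel room-temperature runs will contain 5, 10 and 20 equivalents of NEM, with sampling at 15, 30 and 60 minutes and onward until the thiourea is consumed.

We will assign these neutral masses:

- The dimer is thiourea + amine − 33.99 Da.
- The urea from water is thiourea − 15.98 Da.
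- Fmoc loss subtracts 222.07 Da.

The larger batch will use the loading at which dimer yield levels off.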